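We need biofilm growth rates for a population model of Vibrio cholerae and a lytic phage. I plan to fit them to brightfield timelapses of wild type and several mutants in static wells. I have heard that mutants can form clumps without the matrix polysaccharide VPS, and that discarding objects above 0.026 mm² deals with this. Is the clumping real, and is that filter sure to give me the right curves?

Yes, it is real. Given at least one lytic phage, some biofilm-defective mutants, VPS-null cells included, form aggregates that wild type does not. Any that you count will enter your curves as biofilm. An area cap is workable, but that number belongs to one setup. Image infected ∆vpsL and wild type throughout, then inspect capped and uncapped masks. If the uncapped null scores near zero, skip filtering. Otherwise, set your own cutoff for all wells, or label matrix if size cannot separate aggregates from biofilms. Fit your rates once the null stays near zero and wild-type biofilm survives processing.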